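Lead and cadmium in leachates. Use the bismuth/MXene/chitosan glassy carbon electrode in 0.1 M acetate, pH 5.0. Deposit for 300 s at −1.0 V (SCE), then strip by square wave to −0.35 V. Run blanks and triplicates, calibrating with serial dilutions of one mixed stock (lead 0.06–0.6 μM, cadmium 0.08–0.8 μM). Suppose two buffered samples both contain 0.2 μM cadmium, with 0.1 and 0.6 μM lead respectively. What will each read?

During deposition, both metals are reduced and alloy with the bismuth. They then strip separately, cadmium near −0.8 V and lead near −0.55 V, with each peak proportional to its concentration while the loading remains light.

Because the standards keep the two metals in a fixed ratio, the calibration would not reveal competition between them. Could six times more lead therefore change the cadmium reading? That would require enough deposit to crowd the bismuth surface, or a strongly bound lead–cadmium compound. Even with stirring, 0.6 μM lead for 300 s gives very roughly a monolayer or less on the flat electrode area, and the nanoparticles offer more surface than that. Lead and cadmium form no strong intermetallic compound, and neither sample exceeds the total loading of the top standard. Any mutual effect should be small.

The first sample will read about 0.2 μM cadmium and 0.1 μM lead, and the second about 0.2 μM cadmium and 0.6 μM lead. Report the blank-corrected triplicate means from the mixed calibration.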